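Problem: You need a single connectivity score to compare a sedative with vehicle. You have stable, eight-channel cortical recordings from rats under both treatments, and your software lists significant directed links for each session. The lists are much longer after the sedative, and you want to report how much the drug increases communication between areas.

Possible cause: If the drug makes a few couplings nonlinear, linear measures such as Granger causality can invent links across the cortex, even with phase-randomisation tests. Your score would count these artefacts.

Remedy: Recount both conditions using nonzero scores from partial mutual information on mixed embedding (PMIME), which handles nonlinear dependence. If its networks are much sparser and substantially different, withhold the linear score altogether.

Caution: PMIME can overlook coupling restricted to one rhythm, so a mismatch alone settles nothing. Not every lab sees this inflation, so check both counts against simulated networks resembling your recordings.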